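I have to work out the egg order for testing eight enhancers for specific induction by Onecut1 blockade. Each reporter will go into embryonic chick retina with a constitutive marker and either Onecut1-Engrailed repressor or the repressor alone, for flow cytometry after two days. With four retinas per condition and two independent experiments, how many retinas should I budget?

The arithmetic gives 128, but that only buys a test against no change. Where a treatment shifts many readouts at once, replication just makes the common shift more convincing, so the shift needs samples of its own. This fusion can push unrelated enhancers up about 2- to 4-fold, possibly through nonspecific activation. My 128 retinas could yield several significant but meaningless hits.

I'll budget for a bipolar-cell enhancer in the same backbone, checked for countable signal, under both effectors in each experiment. That adds 16 retinas. Enhancerless, rhodopsin and Thrb controls add another 48, making 192 before losses. The enhancerless one only measures leakiness and can miss the rise, so the bipolar samples aren't negotiable. In the analysis, I'll divide each candidate's fold change by the bipolar enhancer's from the same run, and require a significant rise with a ratio clearly above 1 in both runs.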